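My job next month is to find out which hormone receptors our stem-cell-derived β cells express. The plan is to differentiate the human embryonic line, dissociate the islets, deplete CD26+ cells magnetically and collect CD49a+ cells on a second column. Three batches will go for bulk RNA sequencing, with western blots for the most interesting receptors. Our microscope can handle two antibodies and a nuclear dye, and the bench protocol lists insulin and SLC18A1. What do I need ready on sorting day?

A fraction sorted this way can be about one-sixth δ cells, because they can travel with the β cells instead of leaving in the flow-through. They are separate cells that make somatostatin and lack insulin. Our listed panel would leave them nameless, and I would put their receptors on my β-cell list. That carryover is established for one embryonic line and protocol, but findings vary among labs, so I need my own count.

The change that matters most is giving the second antibody slot to somatostatin. That pairing exposes the cells, though I am not choosing it from a head-to-head test of panels.

1. I will save unsorted and CD49a+ cells from each batch before lysing anything.
2. I will stain both for insulin, somatostatin and nuclei, alongside a control without primary antibodies.
3. I will count somatostatin-only cells among several hundred nuclei under the microscope. Clumps need a close look, since a δ cell pressed against a β cell can pass for one cell making both hormones.
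4. I will compare the samples. If δ cells are evident before sorting and rare afterwards, our usual panel can stay. If I see none in either, I must verify the stain. If enough remain to affect the sequencing, I will give their percentage and label the libraries β-enriched.

The δ cells might bind the beads through CD49a of their own, or stay stuck to β cells after incomplete dissociation. Neither idea has been tested, and my stain will neither decide between them nor remove any cells.

Where carryover matters, I will co-stain each key receptor with insulin and with somatostatin. Clear β-cell signal with negligible δ-cell signal would argue against a δ source. Any change of line or protocol will mean a fresh count. I will order the antibody today and hold the libraries until the slides are scored.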